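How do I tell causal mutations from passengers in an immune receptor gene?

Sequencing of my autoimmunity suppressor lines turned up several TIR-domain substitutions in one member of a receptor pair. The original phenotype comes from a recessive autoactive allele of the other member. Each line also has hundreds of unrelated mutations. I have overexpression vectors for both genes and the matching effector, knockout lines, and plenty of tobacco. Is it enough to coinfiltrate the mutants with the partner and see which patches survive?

Best answer: A surviving patch is informative, but a dead one does not show that the receptor is intact. Some TIR substitutions eliminate the domain's own killing activity while the overexpressed pair goes on causing death, even with different triggers. You need to test each change in two forms.

1. Establish a wild-type TIR fragment that consistently causes death alone. For RPS4, residues 1–250 with C-terminal GFP work. Make each mutation in both your fragment and your full-length clone. If the domain has no autoactivity, or a mutation falls outside the fragment, the fragment test is unavailable.

2. Infiltrate Nicotiana tabacum with the mutant fragments, adding neither partner nor effector. Put the wild-type fragment and plain GFP on each leaf, and score about three days later. This is the step that catches what your plan would miss.

3. Set up two mixtures for each full-length mutant, one with the autoactive partner and one with the normal partner plus effector. Do not combine the two partner versions, because the normal one can suppress autoactivity.

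4. Run westerns on both forms, sampling before the patches collapse, to separate scarce protein from inactive protein.

5. Treat a repeatable reduction in death in either form as impairment, provided the protein level is normal. Two failures make the best case. A fragment-only failure is a TIR signaling defect and should stay on your list. Only mutants that pass both tests are possible passengers.

6. For split results and possible passengers, cross the suppressor to the partner knockout and to the double knockout. The receptor mutation is causal if the former gives stunted offspring with active defenses and the latter gives healthy ones.

The evidence behind this approach is limited, and the fragment could overcall changes that are harmless in the plant. The crosses will check that, as will a known neutral substitution run alongside your mutants.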